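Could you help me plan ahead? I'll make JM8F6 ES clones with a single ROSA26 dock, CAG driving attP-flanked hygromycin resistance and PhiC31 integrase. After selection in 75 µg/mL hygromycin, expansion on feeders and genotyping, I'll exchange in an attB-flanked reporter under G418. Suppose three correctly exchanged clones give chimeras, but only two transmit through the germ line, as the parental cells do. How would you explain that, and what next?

Consider what one of these cells goes through. It is electroporated, selected, grown from a single founder and repeatedly passaged, making PhiC31 integrase throughout. The enzyme could occasionally act at pseudo-sites and damage a chromosome, but its attP sites have no proper partner until the donor arrives. Correct exchange then removes the integrase gene, and the protein dilutes away before injection. Earlier damage would persist, but if it routinely compromised pluripotency, you would expect poor chimeras and broadly failing transmission. Two transmitting clones argue against that.

Meanwhile, every division carries a small chance of gaining chromosome 8 or losing the Y, and each cloning step can fix such a change. An affected cell may still contribute to coat and body yet fail to make sperm. Even a normal cell may simply miss the germ line in a few chimeras.

I would read two out of three as ordinary clone-to-clone variation, with no reason to blame the integrase. Proceed with both transmitting clones, confirm the junctions and integrase loss in offspring, and compare reporter expression between the lines. If you need the third, check its chromosome count and Y status, then breed more high-contribution males only if it is normal.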